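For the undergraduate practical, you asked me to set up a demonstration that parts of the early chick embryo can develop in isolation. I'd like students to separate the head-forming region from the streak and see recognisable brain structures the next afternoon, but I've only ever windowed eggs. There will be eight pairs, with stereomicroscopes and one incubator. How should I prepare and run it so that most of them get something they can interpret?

Use HH5 to HH6 embryos (about 22 to 25 hours at 38°C) on agar-albumen, since their heads develop fairly reliably alone. Rehearse twice, set five eggs per pair, and keep your best specimens as backups.

Pour 35 mm dishes with equal parts thin albumen and 0.6% agar in saline, mixed at 49°C. Lifting embryos is the hardest step, so do it beforehand using filter paper frames, rinsing in saline and plating ventral side up.

Give each pair three embryos, one to leave intact. Students cut right across just ahead of the node with a fine needle, remove the rear piece, draw off fluid and sketch what remains.

Incubate in humid boxes at 38°C for 24 hours. Expect brain vesicles, often with optic bulges, and pool the results because some will fail.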